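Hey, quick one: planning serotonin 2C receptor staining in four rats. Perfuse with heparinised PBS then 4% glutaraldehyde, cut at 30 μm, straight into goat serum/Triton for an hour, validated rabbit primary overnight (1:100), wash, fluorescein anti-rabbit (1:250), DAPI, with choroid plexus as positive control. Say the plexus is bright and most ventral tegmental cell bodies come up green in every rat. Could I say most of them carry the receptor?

No, not with that fixation. After 4% glutaraldehyde and no quenching, most cell bodies would probably glow green even without antibodies.

Glutaraldehyde reacts with tissue proteins to form products that fluoresce strongly in the fluorescein channel. It also leaves free aldehydes that can capture antibodies, and heavy crosslinking may hide your epitope. Serum reduces the sticking but won't remove the fluorescence. The plexus would glow for the same reason, so it can't vouch for the staining, and all four rats would share the artefact however good the primary is.

Did you mean 4% paraformaldehyde? That's what I'd perfuse with. Include an unstained section for autofluorescence and a no-primary section for secondary binding, imaged at identical settings. If the tissue is already fixed, try fresh sodium borohydride, around 0.5–1%, and a far-red secondary, though rescue may be incomplete.

The VTA does contain neurons with the 2C receptor, but you can only estimate their share once those control sections are dark and the stained plexus stays bright.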